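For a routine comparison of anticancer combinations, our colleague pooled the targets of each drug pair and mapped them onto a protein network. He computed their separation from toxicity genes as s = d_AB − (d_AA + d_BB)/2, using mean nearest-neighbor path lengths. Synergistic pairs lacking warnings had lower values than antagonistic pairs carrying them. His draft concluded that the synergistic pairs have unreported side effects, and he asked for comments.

The arithmetic may be fine, but the conclusion does not follow. This ordering is the usual one, and it tends to appear for disease genes too. Low separation therefore does not establish hidden harm. He should repeat the calculation with disease sets, unrelated sets, and random targets matched in number and degree. That would test the unproven idea that these targets are simply near everything.

For the main analysis, a random walk with restart distinguishes benefit from harm better. Using STRING edges above 400, he should solve p = 0.5Wp + 0.5p₀ by iteration, taking W as normalized adjacency and p₀ as equal weights on the pooled targets. Non-seed genes above the elbow of the sorted probabilities then enter positive-tailed preranked enrichment, with disease and toxicity sets limited to 5–500 genes. Rank-sum tests should compare normalized scores cancer by cancer, in either direction.

Flagged pairs will probably lead on general toxicity and liver injury, and synergistic pairs on disease. Cardiac and neural toxicity may keep the original ordering, which calls for checking overlap with disease genes before claiming any side effect.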